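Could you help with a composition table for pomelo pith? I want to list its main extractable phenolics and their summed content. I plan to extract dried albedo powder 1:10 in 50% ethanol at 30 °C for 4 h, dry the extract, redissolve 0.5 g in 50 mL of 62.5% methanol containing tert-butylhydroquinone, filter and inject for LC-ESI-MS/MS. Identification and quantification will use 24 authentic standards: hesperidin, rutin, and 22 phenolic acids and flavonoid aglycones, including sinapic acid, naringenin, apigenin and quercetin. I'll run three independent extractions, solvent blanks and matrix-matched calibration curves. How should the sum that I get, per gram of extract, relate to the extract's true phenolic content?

Let's begin with what the instrument counts. Targeted MS/MS responds to selected precursor and fragment masses at the retention times of our standards. Our sum therefore approaches the total only if those 24 compounds make up most of the phenolic mass.

Now we put pomelo pith beside that list. Its dominant phenolic is normally naringin, a glycoside of naringenin, accompanied by other conjugates such as rhoifolin, a glycoside of apigenin. Much of the soluble phenolic acid is also conjugated. Aqueous ethanol extracts naringin well, but four hours at 30 °C should leave most of it intact, and redissolving in methanol with an antioxidant hydrolyses nothing. Our only glycoside standards are hesperidin and rutin, both usually minor in pomelo.

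Could the naringenin channel rescue us? In negative mode, naringin appears at m/z 579 and naringenin at 271. Some naringin may fragment in the source to give 271, but it does so at the glycoside's earlier retention time, so we would either reject that peak or misassign it. Hesperidin and rutin have different masses again. If the extract contained almost no free naringenin but abundant naringin, we would still get clean blanks, good calibration and a tidy table of minor constituents.

Ion suppression from that unseen material or from the tert-butylhydroquinone could also hide signal. Matrix-matched calibration should largely handle this, but it cannot recover compounds that we never monitor.

So we should expect the sum to fall far below the true phenolic content, plausibly by tenfold or more as a rough estimate, and the table to name the wrong main compounds. We should add naringin first, then rhoifolin, narirutin and neohesperidin, diluting separately to keep naringin in range. A full-scan run with UV detection will reveal other large peaks, and a hydrolysed aliquot can cross-check the conjugates. We should label the result as the sum of quantified phenolics.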